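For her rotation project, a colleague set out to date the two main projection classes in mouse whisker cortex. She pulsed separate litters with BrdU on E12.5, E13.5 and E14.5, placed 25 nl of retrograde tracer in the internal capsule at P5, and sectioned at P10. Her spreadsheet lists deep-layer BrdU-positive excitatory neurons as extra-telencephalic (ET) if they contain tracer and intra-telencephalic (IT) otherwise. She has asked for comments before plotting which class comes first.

The word "otherwise" is the weak point. An injection this small labels mostly E13.5 neurons and hardly any from E12.5, so almost her whole earliest cohort will land in the IT column. Yet those cells do not label from the corpus callosum either, and they may be a TLE4-positive layer 6 population. Her plot could show IT neurons leading when most are actually born with or after the traced ET neurons.

She should rename that column "unlabeled" and trace IT neurons in fresh litters. This means flooding the callosal tract itself with 0.5% fluorescent cholera toxin B, about 460 nl at each of two sites. The surgery belongs at P5, while even IT neurons that later withdraw their callosal axons can take up tracer.

At P10 she should count contralaterally, discarding brains with patchy upper-layer labeling. The IT fraction for each layer and date is the share of BrdU-positive excitatory neurons containing callosal tracer. A second color in the capsule of some pups will expose cells missed by both routes, which need their own category and a TLE4 stain.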